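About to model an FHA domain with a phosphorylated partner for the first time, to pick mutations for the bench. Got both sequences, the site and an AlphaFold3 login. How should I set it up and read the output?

1. Enter the FHA domain and the whole partner as separate chains. Add phosphothreonine as a modification, since FHA domains rarely bind phosphoserine.
2. Run three to five seeds, plus an unphosphorylated version and a roughly 15-residue peptide centred on the site for comparison.
3. Look for ipTM above 0.8, pLDDT above 70 around the site, low interchain PAE and agreement between seeds. Short peptides and disordered partners can score poorly on ipTM, so favour the local measures.
4. Check against a solved complex, such as Rad53 FHA1. The phosphate should contact the conserved arginine and serine (R70 and S85 there).
5. Mutate those two and the partner's threonine individually to alanine as nonbinding controls, then target loop residues contacting the +3 position for peptide specificity. In cells, +3 alone may not decide the partner, so also look for contacts outside the motif. These are only predictions, so mutate each side separately, then both.

AlphaFold readily docks nonbinding phosphopeptides and proteins too, so measure affinities at the bench and confirm that your mutants fold and the partner is still phosphorylated.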